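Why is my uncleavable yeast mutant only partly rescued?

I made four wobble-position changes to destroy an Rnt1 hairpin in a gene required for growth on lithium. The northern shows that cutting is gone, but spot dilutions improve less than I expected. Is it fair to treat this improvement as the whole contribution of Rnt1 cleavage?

Best answer: It could be an underestimate. Wobble changes can build a 3′ splice site, letting the spliceosome dispose of RNA that Rnt1 now spares. Your cleavage assay would look perfect regardless. Look for a newly formed pyrimidine, adenine, guanine triplet with a usable 5′ splice site upstream. Then try trimming a few codons, in frame, from the hairpin tip, checking that cutting stops and the protein works. Does that rescue better? If so, knock out the 5′ site. If this closes the gap but does little alone, suspect splicing, confirm by RT-PCR, and measure with an allele lacking new junctions.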